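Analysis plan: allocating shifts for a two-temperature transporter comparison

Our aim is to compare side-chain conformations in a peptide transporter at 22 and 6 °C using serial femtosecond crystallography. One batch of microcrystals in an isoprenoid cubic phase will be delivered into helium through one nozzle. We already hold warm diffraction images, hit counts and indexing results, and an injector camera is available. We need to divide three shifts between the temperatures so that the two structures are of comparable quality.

Time will be allocated by indexed frames per collected frame, measured separately at each temperature. An even split assumes that one nozzle gives one stream width. However, cooled cubic phase can stiffen, extrude wider and gather into lumps instead of breaking off under the pulses. The longer path can roughly double hits. Multiple-crystal shots lower the indexed share, yet leave more indexed frames overall.

1. We will confirm that our mixture stays cubic at 6 °C. Some isoprenoid lipids do so to about 0 °C, whereas monoolein can crystallize below about 17 °C. Crystallization would invalidate this forecast.

2. We will film the interaction point with the beam on, since offline extrusion understates widening. Dozens of diameters per temperature will be averaged to give the cold-to-warm ratio r.

3. Assuming random dispersal, the warm hit fraction H gives λ = −ln(1 − H) crystals per shot. The cold forecast, 1 − exp(−rλ), is rough and will be updated with a pilot.

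4. Each condition's indexed share of hits will be compared with its single-crystal estimate, −(1 − H)ln(1 − H)/H. A large shortfall will prompt checks for false hits or damage.

5. Collection time will equal the target pattern count divided by the product of indexed yield and frame rate. If overlaps dominate, multi-lattice indexing will precede dilution, since modeled single-crystal yield peaks near 63% hits.

6. We will inspect unindexed hits for overlapping lattices and merge equal numbers of patterns before comparing structures. Sharp wide-angle rings will flag ice or crystalline lipid. A diffuse 4.6 Å band indicates fluid chains without proving cubic order.

The expected gain rests on little evidence, with stiffening and overlaps largely inferred. We will therefore move hours to the warm condition only after the pilot, and remeasure if the medium, atmosphere or pulse conditions change.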